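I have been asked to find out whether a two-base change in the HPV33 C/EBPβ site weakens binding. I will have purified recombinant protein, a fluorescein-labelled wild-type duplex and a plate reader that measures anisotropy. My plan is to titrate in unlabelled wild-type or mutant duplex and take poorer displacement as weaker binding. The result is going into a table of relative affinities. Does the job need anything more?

I remember that this site can mislead in reporter assays, where mutating it matters about fourfold in HeLa and hardly at all in C33A. Labs get mixed results there, so for a claim about transcription I would check both lines myself. But I am measuring affinity with purified components, and no host cell enters into either the assay or the conclusion. The ordinary reading holds. I will titrate both duplexes under identical conditions, let them equilibrate, fit the competition curves, and record weaker binding if the mutant needs a higher concentration to displace the probe.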